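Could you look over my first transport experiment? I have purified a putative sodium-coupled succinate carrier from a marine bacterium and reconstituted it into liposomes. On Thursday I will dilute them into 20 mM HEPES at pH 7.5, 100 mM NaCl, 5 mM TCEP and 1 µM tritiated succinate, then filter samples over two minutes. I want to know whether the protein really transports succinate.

Change the reductant first, or you may see near-background uptake from healthy protein. TCEP looks too bulky for a succinate site, but it has three carboxylates on flexible arms and would outnumber your substrate 5,000-fold. Omit it if you can. Otherwise, use 5 mM β-mercaptoethanol or at most 0.5 mM TCEP. That limit rests on one transporter, so titrate TCEP against additive-free samples and empty liposomes, matching final pH, sodium and potassium. Keep a concentration that leaves the initial rate unchanged. Treat any other millimolar additive with several carboxylates as an inhibitor until tested.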